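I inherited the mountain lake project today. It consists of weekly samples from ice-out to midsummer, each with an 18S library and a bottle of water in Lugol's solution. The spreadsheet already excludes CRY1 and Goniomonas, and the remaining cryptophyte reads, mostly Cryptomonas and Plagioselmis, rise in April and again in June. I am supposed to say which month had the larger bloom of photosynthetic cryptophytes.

Those genus names cannot tell me which cells had chloroplasts. Plastid-free relatives seem to receive the same labels and could account for much of either peak. So the bottles must supply my answer. I will settle a known volume from every date, count and measure only chloroplast-bearing cryptophytes, and plot biovolume: cell concentration times mean cell volume, summed over taxa. Reads get their own panel. Support for such mislabeling is thin, so I will look for read peaks lacking plastidic cells, remembering that copy number and other taxa also shift reads.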